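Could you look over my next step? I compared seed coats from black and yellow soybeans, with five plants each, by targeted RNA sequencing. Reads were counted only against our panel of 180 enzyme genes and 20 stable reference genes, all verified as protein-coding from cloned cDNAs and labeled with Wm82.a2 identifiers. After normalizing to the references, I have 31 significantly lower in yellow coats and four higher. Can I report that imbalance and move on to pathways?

The usual approach is to tally each direction, which can mislead across the full Wm82.a2 annotation because dozens of ribosomal DNA models move together when rRNA carryover differs. Your counts, however, cover only verified protein-coding transcripts, so those models cannot be among your hits. Go ahead with the ordinary reading. Report 31 lower and four higher out of 180 targets, give their fold changes and adjusted P values, and place them on their pathways. Use the panel's targets as the background for any enrichment test, and limit your conclusions to them.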